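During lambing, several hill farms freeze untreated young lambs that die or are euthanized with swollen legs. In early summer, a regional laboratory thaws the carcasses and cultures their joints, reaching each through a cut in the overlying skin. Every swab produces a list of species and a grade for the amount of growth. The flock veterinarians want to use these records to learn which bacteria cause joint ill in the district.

A swab collects whatever was in the joint, along with anything introduced on the way in. For one species, let p be the probability that it is recovered from true infection and c the probability that it arrives from the skin. If these are independent, the chance of a positive culture is:

q = p + (1 − p)c.

Reading q as the infection rate works only when c is small. Thawing gives skin bacteria time to grow, and brief searing can miss those under hair or in folds, so flame alone may leave c large.

The first requirement is therefore to shrink c by applying 70% alcohol ahead of the flame. The second is to gauge what remains. Where p is near zero, q approximates c, which suggests sampling normal-looking joints. They go first to avoid carryover from diseased ones. Some will be silently infected, so they give only a rough baseline.

These requirements lead to the procedure:

1. Thaw each lamb cold, keeping its body cavities shut.
2. Identify the two worst joints and, where possible, an unremarkable opposite joint to start with.
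3. Clear away soil and wet the skin with 70% alcohol.
4. Wait until skin and wool are completely dry, and remove the alcohol and wipes.
5. Apply a Bunsen flame for 2–4 seconds.
6. Cut with a new sterile blade and swab the synovial membrane, touching neither edge.
7. Open the joint to record lesions, and ship the swab in Amies medium that day.

A species is convincing when q is much higher in affected joints than in controls, especially if it is a known pathogen growing abundantly and alone.

In piglets, adding alcohol can be expected to roughly halve mixed growth, though the evidence is thin and wool may change matters. Check by dividing mixed cultures by joints sampled for each group and joint type. If that remains high, consider aspiration immediately after euthanasia.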